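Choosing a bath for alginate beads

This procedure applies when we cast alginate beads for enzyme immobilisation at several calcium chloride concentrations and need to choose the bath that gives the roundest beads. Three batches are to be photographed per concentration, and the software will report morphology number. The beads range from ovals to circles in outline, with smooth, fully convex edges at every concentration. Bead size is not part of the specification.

Rank the baths on morphology number (MN) and take the highest.

Such a ranking fails when the components of the score move in ways that cancel. This happens in an inducible Aspergillus niger mutant in shake flasks, whose pellets become rounder at higher doses while losing solidity, leaving MN flat. Our beads are smooth and convex in every bath. Their solidity is therefore essentially 1 throughout, and it cannot offset a change in aspect ratio.

1. Photograph each batch after the same curing time, with the beads covered in liquid and spaced apart. Drying changes their shape, and touching beads may be read as one long object.

2. Keep the lighting, magnification and threshold fixed. Differences between batches should come from the beads themselves.

3. Exclude bubbles and any beads cut by the image border, because those outlines do not represent whole beads. Keep oval beads, since they are what the comparison is meant to detect.

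4. Calculate MN = 2 × √area × solidity / (√π × maximum diameter × aspect ratio). Solidity is area divided by convex hull area, and aspect ratio is length divided by width. Use matching units for area and diameter, so that a perfect circle scores 1.

5. Average the scores within each batch, then average the three batches for each concentration. Beads cast together share their handling, which makes the batch the unit of replication.

6. Sort the concentrations by mean score and note the spread between batches. No size correction is needed, because uniform enlargement cancels in the formula and the specification concerns only roundness.

7. Adopt the concentration with the highest mean MN. If the leaders are indistinguishable given the batch variation, use the one that takes less calcium chloride.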